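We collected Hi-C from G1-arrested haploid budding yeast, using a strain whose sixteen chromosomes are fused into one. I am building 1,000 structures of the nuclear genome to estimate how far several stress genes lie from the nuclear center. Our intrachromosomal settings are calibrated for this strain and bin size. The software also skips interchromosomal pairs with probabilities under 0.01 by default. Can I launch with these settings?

Yes, go ahead. That default causes trouble when a nucleus holds several chromosomes, because their many rare contacts collectively position them. For 1,000 diploid human structures at 200 kb, you would lower it to about 0.002, since even 0.008 loses too much.

Your cells, however, are haploid, unreplicated and carry a single chromosome. There are no interchromosomal contacts for the filter to remove, so changing it would add no restraints. Keep your calibrated intrachromosomal settings, run as planned, and compare the positions with imaging as you normally would.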